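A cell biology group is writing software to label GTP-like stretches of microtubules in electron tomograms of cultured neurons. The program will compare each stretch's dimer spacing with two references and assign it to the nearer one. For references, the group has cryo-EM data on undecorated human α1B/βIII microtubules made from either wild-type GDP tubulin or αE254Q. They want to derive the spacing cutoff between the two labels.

Every dimer in the GTP reference carries the same substitution. Its measured rise is therefore d = g + e + b, where g is GDP spacing, e is true expansion and b is the mutation's bias. Averaging more particles cannot remove b.

The midpoint cutoff is g + (e + b)/2, so the reference must minimize bias. Without a high-resolution native cap structure, b must be judged through behaviour. Pure Q grows too fast, overnucleates and curves, whereas αE254N grows too slowly. An intermediate composition can therefore match wild type, and mixing probably interrupts the repeated distortion.

Measure speed at fixed total tubulin across Q fractions f, and fit v(f) = v₀ + A(1 − exp(−f/s)). Setting v to wild-type speed w gives f = −s ln(1 − (w − v₀)/A). Expect about 20% Q and 80% N. One fitted match proves little, so also verify nucleation, persistence length and protofilament number.

With g = 81.5 Å, the undecorated mixture's expected 83.2 Å puts the cutoff near 82.35 Å. Pure Q would give 81.9 Å, admitting more GDP stretches. This mimic-based threshold still needs checking in cells, where bound proteins alter spacing.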